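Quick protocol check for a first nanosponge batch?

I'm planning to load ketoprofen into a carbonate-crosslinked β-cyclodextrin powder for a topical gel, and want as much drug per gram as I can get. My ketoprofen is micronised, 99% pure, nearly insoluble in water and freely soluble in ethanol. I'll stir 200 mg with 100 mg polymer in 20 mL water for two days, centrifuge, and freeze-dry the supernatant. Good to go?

Best answer: Look at how much of your guest is actually in solution, as opposed to merely in the flask. When an insoluble material is loaded from a suspension, it probably has access only to the dissolved fraction. A liquid can be excellent at pushing molecules into binding sites and still deliver too few of them.

Most of your 200 mg will stay solid, and centrifuging will send loaded polymer into the pellet you discard. I'd expect a weak product, which you might blame on a poor fit between ketoprofen and the cavity.

Try the same quantities in 20 mL absolute ethanol, and keep the solid. Although ethanol weakens cavity binding, this route can give around ten times the loading of yours. That figure rests on a different drug, so treat it as a reason to test.

Make sure a pinch of polymer stays insoluble and doesn't gum up. Then dissolve the ketoprofen completely, add the polymer, and stir for 48 hours in the dark. Filter and dry at 25 °C for about three days, expecting most of the drug to remain in the filtrate. Put water and 50% ethanol through the same steps, and pick by extraction assay.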